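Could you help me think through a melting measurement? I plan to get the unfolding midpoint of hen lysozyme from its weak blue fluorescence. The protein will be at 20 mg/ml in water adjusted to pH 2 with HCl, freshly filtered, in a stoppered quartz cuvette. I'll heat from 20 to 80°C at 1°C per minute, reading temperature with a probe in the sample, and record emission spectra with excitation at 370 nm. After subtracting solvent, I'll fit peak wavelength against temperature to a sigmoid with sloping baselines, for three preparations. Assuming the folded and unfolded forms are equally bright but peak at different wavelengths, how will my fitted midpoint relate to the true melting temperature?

Your fitted midpoint should closely match the true melting temperature under these conditions, probably within about a degree.

The point worth examining is that peak wavelength is not generally a linear measure of the fraction unfolded. Each spectrum is the sum of two bands, and its maximum is pulled towards the brighter one. If one state were much brighter, it would dominate even as a minority and displace the apparent transition. Your assumption of equal brightness removes that bias. For bands of similar shape, a half-unfolded sample peaks about halfway between the two limiting wavelengths. Any remaining nonlinearity mostly changes the steepness of the curve and leaves its centre in place.

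Unequal bandwidths could tip the balance slightly, but lysozyme's transition is too sharp for this to matter much. With an unfolding enthalpy of roughly 400 kJ/mol, the ratio of unfolded to folded protein changes about e-fold every 2°C. Even a 30% imbalance in the weighting of the two states would move the midpoint by only about 0.6°C.

The conditions also suit an equilibrium measurement. At pH 2 with little salt, lysozyme is highly positively charged, which opposes aggregation even at 20 mg/ml, and it unfolds in an approximately two-state, largely reversible way. Acid hydrolysis and fibril formation need much longer at high temperature than your brief passage through the transition. Unfolding equilibrates quickly relative to 1°C per minute, the probe measures the sample's actual temperature, and the stopper limits evaporation. Solvent subtraction removes the water Raman band, while the sloping baselines accommodate gradual drift in each state's peak.

Expect a transition somewhere around 50 to 55°C, as a rough guide, leaving good baselines on both sides. Fit each preparation separately and report the mean midpoint and its standard deviation as the melting temperature at pH 2.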